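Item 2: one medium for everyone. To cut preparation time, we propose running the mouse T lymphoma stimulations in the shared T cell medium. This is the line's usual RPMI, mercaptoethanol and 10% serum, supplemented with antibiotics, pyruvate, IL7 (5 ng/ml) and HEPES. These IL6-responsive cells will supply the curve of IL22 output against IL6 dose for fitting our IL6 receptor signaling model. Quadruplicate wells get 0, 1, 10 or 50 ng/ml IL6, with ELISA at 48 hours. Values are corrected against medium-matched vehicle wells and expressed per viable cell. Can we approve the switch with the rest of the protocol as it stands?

The ELISA measures IL22 accumulated over 48 hours. The model will treat its rise with dose as the consequence of IL6 receptor signaling. Between those lies the assumption that nothing new in the medium changes how the cells convert an IL6 signal into IL22.

Which additions could do that? The RPMI, mercaptoethanol and serum are unchanged. Routine antibiotics, pyruvate and HEPES give little reason for concern, and modest effects on growth are largely handled by expressing output per viable cell.

IL7 is different because it is a signaling cytokine, supplied at an active concentration. Its receptor uses JAK1 and JAK3 to activate STAT5 and can also engage PI3K, while IL6 drives IL22 largely through JAK1 and STAT3. These pathways can cooperate or interfere through shared feedback inhibitors and at target genes. We have not been told whether this lymphoma responds to IL7, but growing without it does not show that a T lineage cell lacks the receptor.

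Don't the medium-matched vehicle wells take care of this? They remove whatever IL22 the medium induces on its own. If IL7 amplifies or dampens the response to IL6, however, that effect appears only when IL6 is present and survives the subtraction. Vehicle wells could be blank and quadruplicates tight while the curve's height or midpoint had moved. Counting viable cells would not correct altered signaling within each cell, either. The fit would then assign IL7's contribution to IL6 receptor parameters, with no obvious sign of trouble.

Is it worth testing for that interaction? It remains a risk, of unknown size and direction, but comparing full curves would cost more time than avoiding it. The line already grows without IL7, and nearly all the preparation savings come from sharing the other ingredients.

The switch should be approved with one amendment: prepare the common medium without IL7, and let those who need it add it to their own aliquots. Run the lymphoma stimulations in that IL7-free base, keeping the remaining protocol as written.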